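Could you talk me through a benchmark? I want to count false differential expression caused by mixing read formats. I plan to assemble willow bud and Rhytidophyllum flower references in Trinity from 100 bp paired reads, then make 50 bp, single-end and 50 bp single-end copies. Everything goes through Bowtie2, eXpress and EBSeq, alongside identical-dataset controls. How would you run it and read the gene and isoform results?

Since every copy comes from the same RNA, I can count any differential call as false. I do wonder whether a reference assembled from pairs disadvantages single reads. But Bowtie2 sees only contig sequences, and the shortened reads come from the reads that built them, so they should align well. What they lose is the ability to distinguish similar isoforms, which is the effect being measured.

I'd also watch eXpress, which cannot learn fragment lengths from single reads. A wrong default could distort estimates for short transcripts, but supplying the paired library's mean and standard deviation largely removes that problem.

I'd keep one reference per species, derive every format from the same fragments in the same shuffled order, retain multiple alignments and hold EBSeq's FDR threshold fixed. Then I'd compare formats pairwise, reporting calls as a fraction of features tested, separately for isoforms and summed gene counts. I expect essentially no calls in identical controls, some when formats differ, and more for isoforms than genes, because reads reassigned among a gene's isoforms leave its total unchanged. Losing both length and pairing will probably be worst. Because the copies share reads and lack biological variation, I'd read these rates as format effects in this pipeline, which won't transfer numerically to a replicated experiment.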